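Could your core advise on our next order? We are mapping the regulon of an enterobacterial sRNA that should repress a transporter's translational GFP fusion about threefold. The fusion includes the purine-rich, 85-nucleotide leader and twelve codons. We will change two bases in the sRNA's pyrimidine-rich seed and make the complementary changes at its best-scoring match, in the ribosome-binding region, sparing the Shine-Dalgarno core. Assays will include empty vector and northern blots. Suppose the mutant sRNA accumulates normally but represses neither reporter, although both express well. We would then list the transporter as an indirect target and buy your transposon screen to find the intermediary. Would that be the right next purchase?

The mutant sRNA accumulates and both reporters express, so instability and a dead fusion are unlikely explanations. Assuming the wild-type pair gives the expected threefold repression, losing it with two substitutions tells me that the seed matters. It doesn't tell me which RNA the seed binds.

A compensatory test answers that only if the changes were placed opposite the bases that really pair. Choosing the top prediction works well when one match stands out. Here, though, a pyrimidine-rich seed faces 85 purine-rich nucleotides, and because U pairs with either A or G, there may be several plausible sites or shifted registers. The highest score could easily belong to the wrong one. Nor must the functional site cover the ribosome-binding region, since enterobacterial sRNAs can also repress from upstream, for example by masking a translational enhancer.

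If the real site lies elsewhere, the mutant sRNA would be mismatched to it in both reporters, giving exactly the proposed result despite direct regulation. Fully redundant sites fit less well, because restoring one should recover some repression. But what if the same seed pairs at two sites and repression needs both? Your sRNA mutation would break both duplexes, while the reporter change would repair only one. Rescue would fail even though the predicted site is real, and moving the compensation to the other site would fail too.

None of your controls would notice. The northern measures sRNA abundance and the empty vector measures basal expression, and neither shows how many duplexes you restored. I can't say how common this is, but your leader leaves ample room for it.

I would hold off on the screen and list the transporter as unresolved. Mask the top match and search the leader and twelve codons again, keeping weaker matches and allowing G-U pairs. Order reporters compensated at each plausible site singly and together, which means four substitutions for two sites. Assay each with empty vector, wild-type sRNA and mutant sRNA. If only the combined reporter switches its response to the mutant sRNA, regulation is direct and both sites contribute.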